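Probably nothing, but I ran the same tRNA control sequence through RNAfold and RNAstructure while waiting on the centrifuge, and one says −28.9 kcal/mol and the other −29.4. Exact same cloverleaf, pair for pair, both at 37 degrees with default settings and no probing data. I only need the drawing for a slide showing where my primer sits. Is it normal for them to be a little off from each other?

Yes, that's normal. Both programs use Turner nearest-neighbor energies, but they differ slightly in their parameter tables and in how they handle dangling ends, coaxial stacking and multibranch loops, like the junction at the center of a cloverleaf. That easily accounts for 0.5 kcal/mol on an identical structure.

Use whichever drawing looks clearer, color the primer's binding site and mark its 3' end so people can see which way it extends. You can leave the energy off the slide.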